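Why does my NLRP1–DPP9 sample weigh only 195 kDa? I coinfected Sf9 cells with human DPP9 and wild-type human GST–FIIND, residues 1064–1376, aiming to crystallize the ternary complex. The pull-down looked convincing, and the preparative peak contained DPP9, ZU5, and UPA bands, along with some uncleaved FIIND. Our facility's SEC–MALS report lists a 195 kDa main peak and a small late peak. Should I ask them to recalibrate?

The instrument is probably right. You are seeing DPP9 dimer followed by FIIND that has fallen off, and the remedy is to coexpress a separate source of UPA.

Your UPA band is misleading because SDS separates subdomains that remain tightly paired in solution. Cleaved FIIND is one particle, melting near 70 °C. Ternary assembly requires that particle plus an additional, free UPA. Cells normally liberate it by degrading NLRP1's N-terminal portion, so improving autocleavage will not help.

FIIND alone binds DPP9 well enough for pull-down and preparative coelution, but exchanges rapidly, with a Kd of about 2–4 µM. If free FIIND (F) drops to 0.5 µM on the analytical column, the occupied fraction, F/(Kd + F), is only around 15%.

Rebuild the sample this way.

1. Make a SUMO–UPA virus with no linker before residue 1213. Insect SUMO proteases will then generate the authentic N-terminus needed to enter the DPP9 active site.
2. Preferably switch your cleavable GST–FIIND to M1184V, which is almost entirely monomeric. Wild type works, but yields largely uncleaved oligomers that coelute with some DPP9.
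3. Infect with both of those viruses and the DPP9 virus together.
4. Bind to glutathione resin, remove the tag, and gel filter. Keep void and oligomer fractions out of your pool.
5. Submit the pool for SEC–MALS at 0.5–1 mg/ml, with a matched preparation lacking SUMO–UPA. Expect a double peak from the new sample, and request a separate fit for each part.
6. Add up about 200 kDa per DPP9 dimer, 35 per FIIND, and 18 per UPA. The front peak should be 250–265 kDa, consistent with one of each. Do not assume double loading, which would be near 306 kDa.

Not every lab sees the same behavior, so confirm that your heavier species requires SUMO–UPA. The peaks are only partly resolved, and occupancy could differ at crystallization concentrations.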